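Read a Listeria typing gel hastily, and you will record too many isolates as serotype 1/2b. The PCR detects genes that usually accompany that serotype's surface antigens. Some strains of other serotypes have gained or lost those genes, and give identical bands however often the test is repeated.

Likewise, when rat fat stromal cells are reprogrammed toward myelin-forming cells, the marker O4 exaggerates success, because a single factor, Sox10, switches it on without completing the conversion. Both tests earned their reputations among familiar cells, and admit outsiders when the range of candidates widens.

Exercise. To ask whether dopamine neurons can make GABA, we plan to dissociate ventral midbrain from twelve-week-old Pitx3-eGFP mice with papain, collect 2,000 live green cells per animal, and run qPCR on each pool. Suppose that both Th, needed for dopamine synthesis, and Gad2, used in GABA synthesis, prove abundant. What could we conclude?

Solution. One label decides membership of the pool, so anything else bearing it will have its properties credited to the intended cells. GFP is our band pattern or O4 stain, and separate neurons supplying Th and Gad2 would look like one population making both transmitters.

Pitx3-eGFP does mark neurons with little dopamine transporter (Dat, or Slc6a3), roughly half of them non-dopaminergic, including apparently GABAergic cells. Isolation adds a problem that neither parallel predicts: Dat-low cells can rise from about a tenth of labelled cells to over half. We could conclude only that some Pitx3-expressing neurons contain Gad2 RNA.

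To go further, sequence single cells and seek Gad2 in those co-expressing Th and Slc18a2, including cells with little Slc6a3, which are the likeliest to make both transmitters. Keep Dat-low clusters separate, and take each group's abundance from age-matched sections that include the midline.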